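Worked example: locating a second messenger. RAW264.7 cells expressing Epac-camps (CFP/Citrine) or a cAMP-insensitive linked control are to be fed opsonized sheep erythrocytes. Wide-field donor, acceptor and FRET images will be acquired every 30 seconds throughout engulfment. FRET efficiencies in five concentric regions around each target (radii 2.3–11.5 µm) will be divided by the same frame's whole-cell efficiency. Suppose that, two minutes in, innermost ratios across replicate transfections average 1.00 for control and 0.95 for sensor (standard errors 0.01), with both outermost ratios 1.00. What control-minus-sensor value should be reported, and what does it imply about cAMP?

The important detail is that each region is divided by the whole-cell efficiency from the same frame. CFP and Citrine can bleach at different rates, making raw FRET drift, but wide-field illumination exposes the whole cell, so that drift largely cancels in the ratio. To mimic this result, bleaching would have to be concentrated at the phagosome and affect the sensor more than a control carrying the same fluorophores. Two minutes of engulfment adds only about five image sets, and diffusion mixes the cytoplasmic probes between them, so bleaching is not a credible explanation.

The innermost control-minus-sensor value is 1.00 − 0.95 = 0.05. For independent groups, its standard error is √(0.01² + 0.01²), or about 0.014, making the difference roughly 3.5 standard errors. The outermost difference is zero.

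Epac-camps loses FRET when it binds cAMP. The value to report, +0.05 ± 0.014, therefore indicates that cAMP is elevated around the forming phagosome relative to the cell as a whole, with no elevation in the outermost region.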